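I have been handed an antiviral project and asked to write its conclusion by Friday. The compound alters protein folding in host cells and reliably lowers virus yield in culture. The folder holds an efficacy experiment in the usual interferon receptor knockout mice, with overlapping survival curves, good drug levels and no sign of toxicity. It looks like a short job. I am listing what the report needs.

A knockout mouse can reveal only those drug effects that survive the loss of its missing pathway. This compound works through the host, and nothing about protein folding guarantees independence from interferon. If I write "ineffective" now, I may be recording a false negative.

What I need most, then, is bone marrow from that strain and from wild-type mice. I will grow macrophages, infect them side by side, and apply vehicle or nontoxic drug concentrations. I will read viral RNA and infectious titer, making sure the wild-type cells yield enough virus to show a drop. Each genotype gets its own log10(vehicle titer / treated titer), and I will test the genotype-by-treatment interaction.

Should both respond, I can put more trust in the animal failure. Should neither, I will suspect a cell-type-specific effect. A response confined to wild-type cells means I write "unresolved in vivo" and request more testing, without recommending advancement. Since this idea rests on little evidence, I would also want receptor blockade before blaming interferon. Friday's report will have to be provisional.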